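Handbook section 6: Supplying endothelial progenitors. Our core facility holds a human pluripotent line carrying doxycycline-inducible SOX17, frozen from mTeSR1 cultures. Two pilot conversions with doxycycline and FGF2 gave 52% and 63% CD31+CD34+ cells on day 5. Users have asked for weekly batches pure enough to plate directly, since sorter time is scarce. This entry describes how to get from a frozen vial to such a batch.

The double-positive percentage reflects how the stem cells were grown beforehand as well as how they were induced. Albumin-free E8 can lift it from around 60% to around 90%, a gap that extra FGF2 does not close.

1. Thaw into mTeSR1 with overnight Y-27632, so that cells recover in a familiar medium.
2. Switch to E8 for several passages before banking or inducing, because this is where the largest remaining gain is likely to be. Start with three, as no minimum is established.
3. On day 0, change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue for five days, since weak or brief induction reduces conversion.
4. On day 2, replate at lower density to promote conversion. Add 25–50 ng/mL FGF2 until harvest, because SOX17 alone gives little CD31.
5. Measure CD31/CD34 and VE-cadherin on days 5–8 to choose the harvest day.
6. Initially, convert an mTeSR1 culture alongside under identical conditions. The E8 benefit rests on one embryonic line, so ours needs its own check.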